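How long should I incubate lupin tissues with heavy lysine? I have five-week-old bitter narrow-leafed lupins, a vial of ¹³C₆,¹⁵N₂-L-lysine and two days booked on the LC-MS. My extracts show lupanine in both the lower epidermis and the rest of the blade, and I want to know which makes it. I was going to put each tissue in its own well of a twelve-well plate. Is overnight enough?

Keep the leaf whole while it takes up the label, and peel only when you harvest. In a well, lupin epidermis can lose nearly its entire alkaloid content in hours and appear to make nothing. Assaying the medium may not help, since the cause could be export, metabolism or cell death.

Stand cut petioles in 5 mM labeled lysine in water, with unlabeled lysine for controls. Take at least three leaves each at 0, 6, 10, 18 and 24 hours, freezing peel and remainder separately in liquid nitrogen straight away. Lupanine spreads, so keep the early points.

Compare labeled lupanine, normalized to tissue mass and an internal standard, and percent labeling, which is 100 × labeled / (labeled + unlabeled). A source should tend to lead in both. Measure labeled lysine to see whether the leader simply received more. Your remainder still contains upper epidermis, so don't call it mesophyll.

Feeding cannot exclude fast import, so add biosynthetic gene qPCR or early mass spectrometry imaging. The evidence for peel losses is narrow, but you can check by comparing unlabeled lupanine in fresh and incubated peels.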